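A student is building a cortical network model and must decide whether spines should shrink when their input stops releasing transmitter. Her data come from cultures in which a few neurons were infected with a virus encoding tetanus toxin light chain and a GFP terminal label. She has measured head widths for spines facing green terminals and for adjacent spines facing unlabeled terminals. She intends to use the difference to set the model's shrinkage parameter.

Her "active" terminals are defined only by missing GFP, in dishes containing toxin.

**1. Why does that matter?** The enzyme can cleave VAMP2 at expression levels where GFP is invisible, so even strict cutoffs admit silent controls.

**2. What happens to her parameter?** If a fraction f of controls is silent, she gets roughly (1 − f) times the true shrinkage and might wrongly omit the rule.

**3. What should she fit instead?** She should compare spines facing green terminals in toxin cultures and in sisters given reporter-only virus, checking that overall activity is similar.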